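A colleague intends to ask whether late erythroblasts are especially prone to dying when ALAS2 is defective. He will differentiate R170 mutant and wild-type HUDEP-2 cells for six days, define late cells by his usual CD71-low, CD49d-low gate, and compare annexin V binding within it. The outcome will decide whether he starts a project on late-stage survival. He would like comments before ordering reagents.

The proposal depends on the word "late," and the gate cannot secure it. Relative to wild type, this mutant has reduced CD71 and CD49d but a lower percentage of morphologically mature cells. An annexin difference inside the gate might thus come from comparing different stages. Requiring both markers to be low is no safeguard, because the same defect can alter the pair.

The most important addition is a differential count on May-Grünwald-Giemsa slides from every culture, reported next to the flow profiles.

He can also test the gate itself. He should culture the two lines side by side, sort them through a single narrow window, stain their DNA and compare nuclear sizes. If the sizes differ consistently, that window does not select equal nuclear maturation.

Harvesting wild type early is a workable control for transcripts, but it is not established for cell death assays and should not be his fallback.

I recommend ordering the reagents along with slide stain, calling the gated cells "marker-low," and making the project decision with the stage counts and gate check in hand.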